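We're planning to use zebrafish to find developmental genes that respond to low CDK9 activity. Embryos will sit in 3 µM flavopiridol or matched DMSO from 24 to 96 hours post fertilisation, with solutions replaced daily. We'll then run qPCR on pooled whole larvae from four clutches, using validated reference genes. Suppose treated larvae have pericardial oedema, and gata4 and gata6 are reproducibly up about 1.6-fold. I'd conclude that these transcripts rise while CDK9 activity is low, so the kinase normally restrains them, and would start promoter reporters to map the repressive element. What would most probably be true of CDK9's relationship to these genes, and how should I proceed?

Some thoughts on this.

What does CDK9 normally do? It releases paused RNA polymerase II into elongation. Inhibiting it lowers transcription of most protein-coding genes. Direct repression would be an exception, so I want to know how else a rise could appear.

What goes into the tube? Whole larvae, after three days of disturbed development. Both genes are expressed in the heart and gut-associated tissues. If other tissues shrink more, their share of the RNA rises. Developmental delay or cardiac stress could also raise it, and the oedema makes both plausible.

What does normalisation remove? Any overall loss of messenger RNA. Reference genes can look stable while falling together per larva. A transcript that falls less then appears induced. Four clutches make chance unlikely, but would reproduce this bias.

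Is CDK9 activity even low at these genes at harvest? I cannot assume so. Daily replacement limits drug decay in the water, but says little about tissue exposure. Cells also hold much of their CDK9 inactive in the 7SK complex, and transcriptional inhibition releases that reserve. Under partial inhibition, some genes could recover or overshoot. Even a real rise might thus be driven by CDK9. Flavopiridol also inhibits other CDKs.

My reading is that CDK9 most probably supports gata4 and gata6 transcription. The rise would reflect compensation or altered larval composition. I am fairly confident that it is not direct repression, though unsure which alternative dominates.

I would postpone the reporters. First, measure intron-containing transcripts over the first few hours of treatment, before oedema, using an RNA spike-in added per embryo. Second, repeat that measurement with a more selective CDK9 inhibitor. I expect new transcription to fall. Only an early rise with both drugs would persuade me to look for a repressive element.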